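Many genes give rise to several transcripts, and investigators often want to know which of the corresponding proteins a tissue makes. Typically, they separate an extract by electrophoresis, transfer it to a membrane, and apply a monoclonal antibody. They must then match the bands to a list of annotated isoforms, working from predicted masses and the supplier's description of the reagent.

Band assignment begins with the full immunogen sequence. A description naming one isoform overlooks identical proteins with other names and relatives sharing part of its tail. A description naming a common domain overlooks any variable sequence included in the immunogen.

Therefore, translate the transcripts, group identical products, and align each group across the whole immunogen. Products containing all of it should be detected. Products containing part of it remain candidates until individually expressed and blotted, with a tag to verify expression. Folding and modification can still affect binding.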